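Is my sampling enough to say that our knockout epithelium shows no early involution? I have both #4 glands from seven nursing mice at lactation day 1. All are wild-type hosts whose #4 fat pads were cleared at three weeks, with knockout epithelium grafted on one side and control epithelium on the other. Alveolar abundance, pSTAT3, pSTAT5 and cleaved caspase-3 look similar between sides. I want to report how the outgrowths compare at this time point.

Yes, those are the right glands. Sampling only #4 misleads when you are explaining a whole-dam outcome such as pup growth, because thoracic #3 can involute while #4 markers stay normal. Your knockout epithelium exists only in a #4 graft, and your question concerns that graft. The host's #3 contains none of it.

Go ahead with a paired comparison of the two sides, using the host as the replicate, and give confidence intervals. If that confirms your impression, report that knockout outgrowths showed no detectable increase in involution on day 1.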